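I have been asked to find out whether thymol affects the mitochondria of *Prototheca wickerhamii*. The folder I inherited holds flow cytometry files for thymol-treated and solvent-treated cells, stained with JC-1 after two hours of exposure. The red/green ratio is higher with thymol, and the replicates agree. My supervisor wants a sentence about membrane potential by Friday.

I am tempted to write "hyperpolarization," but in this species CCCP, which should collapse the potential, can raise the ratio too. That rests on one strain and protocol, so I need to check our cells. Agreement among replicates cannot tell me what the dye is tracking.

I will stain solvent, thymol and several CCCP concentrations together, keeping undyed treated cells for background. For each replicate, I will calculate R = red/green after background correction, then F = R(sample)/R(solvent), and inspect each channel.

CCCP gets read first. An F clearly below 1 provisionally supports the usual reading, which I would confirm using another potential probe that passes its own uncoupler control. An F near or above 1 leaves me with no direction. I cannot flip the scale, since staining might reflect uptake or efflux. Propidium iodide and DCFH-DA, in separate aliquots at the same dose and time, will check for leakiness and oxidation.

For now, my sentence is: "Thymol increased the JC-1 ratio, but the assay was unvalidated and has behaved paradoxically in this species."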